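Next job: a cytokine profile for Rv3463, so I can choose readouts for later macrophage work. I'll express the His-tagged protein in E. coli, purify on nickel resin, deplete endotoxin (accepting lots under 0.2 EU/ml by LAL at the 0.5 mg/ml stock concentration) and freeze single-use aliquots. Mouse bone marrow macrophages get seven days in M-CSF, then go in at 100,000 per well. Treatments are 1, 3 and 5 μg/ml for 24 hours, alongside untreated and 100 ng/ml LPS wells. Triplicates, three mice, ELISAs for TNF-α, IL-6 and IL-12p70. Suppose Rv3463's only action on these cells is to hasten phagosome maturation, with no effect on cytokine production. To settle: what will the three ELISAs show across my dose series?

The ELISAs measure cytokine accumulated in the medium over 24 hours. Resting M-CSF macrophages release very little TNF-α, IL-6 or IL-12p70, so a rise needs something that switches on production. Faster phagosome maturation, as supposed here, does not do that.

Since the protein comes from E. coli, could leftover endotoxin produce a false dose response? The top dose of 5 μg/ml is a hundredfold dilution of stock, leaving under 0.002 EU/ml in the well. At roughly 10 EU per ng, that is under about 0.2 pg/ml of LPS. These cells generally need tens of pg/ml or more for appreciable cytokine release, and my positive control is roughly 500,000 times the carryover. That is too little endotoxin to change the result, and the lower doses carry even less.

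I therefore expect all three ELISAs to be flat across 1, 3 and 5 μg/ml, matching untreated wells and lying near or below the detection limits. Baselines may vary a little among the three mice, with no consistent dose trend. LPS should give strong TNF-α and IL-6, confirming that the cells respond. Its IL-12p70 signal may be small, as is usual for these macrophages without IFN-γ priming.

These cytokines would not track Rv3463 activity, so for the later work I'll use direct maturation readouts, such as time courses of phagosome acidification and LAMP1 recruitment.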